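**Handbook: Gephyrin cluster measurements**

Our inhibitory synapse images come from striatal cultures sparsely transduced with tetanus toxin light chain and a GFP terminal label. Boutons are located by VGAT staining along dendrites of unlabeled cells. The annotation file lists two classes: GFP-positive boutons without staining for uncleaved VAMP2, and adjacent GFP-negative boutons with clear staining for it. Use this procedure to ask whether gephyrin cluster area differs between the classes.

1. Keep the adjacent boutons as controls. Reporter-only sister cultures are needed when activity is inferred from missing GFP alone, since trace toxin can silence unlabeled terminals. Here, every control has demonstrably intact VAMP2.
2. Segment gephyrin with one threshold and the class labels concealed, to prevent biased outlines.
3. Calculate the difference between classes within each dendrite, which controls for variation between cells.
4. Average by coverslip and report a confidence interval that accounts for preparation, because clusters sharing a culture are correlated.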